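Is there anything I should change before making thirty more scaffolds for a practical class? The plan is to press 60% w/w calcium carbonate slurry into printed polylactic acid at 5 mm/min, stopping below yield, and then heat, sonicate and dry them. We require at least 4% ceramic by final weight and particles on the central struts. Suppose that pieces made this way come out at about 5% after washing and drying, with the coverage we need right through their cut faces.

Those readings come from weighing and sectioning after sonication has removed the loose powder, so they describe the coating that your class will actually receive. Mass gained divided by final dry mass tells you how much is attached, and the cut faces tell you whether it reached the centre.

The usual worry with a 5 mm/min stroke is that concentrated slurry pressed into fine printed pores at 1–5 mm/min leaves a sparse coating, even with the target force achieved. If you had only a force trace to show, or washed pieces that were underweight or bare inside, I would tell you to move to 100–200 mm/min.

In the case you describe, however, the slowly pressed pieces already pass both of your requirements after washing. There is no deficit for a quicker stroke to make up, and you have no need to compare speeds. Make the thirty at 5 mm/min with the same force, heating and wash, and weigh them as you normally would.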